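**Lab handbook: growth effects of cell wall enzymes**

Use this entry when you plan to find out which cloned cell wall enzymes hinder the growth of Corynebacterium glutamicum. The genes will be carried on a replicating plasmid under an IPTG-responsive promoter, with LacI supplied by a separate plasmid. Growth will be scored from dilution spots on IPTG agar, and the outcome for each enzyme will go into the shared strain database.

LacI remains in every spotted cell, so these plates may never test full expression. With mycobacterial vapC genes on Tet-regulated pSE100, induction misses an inhibitor that transformation without repressor reveals. Whether our system shares that gap is unsettled, so begin with both assays and the controls below.

1. Transform each construct into cells without LacI, alongside an equal quantity of empty vector. Include those that tolerate IPTG, since any missed inhibitor will be among them.
2. Express colonies per microgram as a fraction of the vector's yield. This corrects for the competence of the cells.
3. Run a known inhibitor and a harmless insert too. The thousandfold loss typical of inhibitory vapC genes in Mycobacterium smegmatis may not be our threshold.
4. Introduce the same preparations into LacI cells without IPTG, because poor DNA also gives few colonies.
5. Spot those transformants with and without IPTG to measure inhibition in established cells.
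6. Log either positive as inhibitory, with its assay. Reserve "negative at the expression achieved" for enzymes that pass both.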